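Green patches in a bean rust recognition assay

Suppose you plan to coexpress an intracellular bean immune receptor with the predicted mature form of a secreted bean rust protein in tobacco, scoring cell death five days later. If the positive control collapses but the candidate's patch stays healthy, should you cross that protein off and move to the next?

Genuine flax rust effectors can fail in one form and kill leaf tissue in another: removing the predicted signal peptide can abolish the response, and so can retaining it. Whether bean rust proteins behave likewise is unsettled, so treat this negative as inconclusive.

Clone the complete coding sequence into the same 35S vector. If the predicted signal peptide exceeds the usual 15–30 residues, add staggered truncations, including a second predictor's boundary, each with start and stop codons. Infiltrate these beside the mature form, and keep the candidate if any version causes receptor-dependent death.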